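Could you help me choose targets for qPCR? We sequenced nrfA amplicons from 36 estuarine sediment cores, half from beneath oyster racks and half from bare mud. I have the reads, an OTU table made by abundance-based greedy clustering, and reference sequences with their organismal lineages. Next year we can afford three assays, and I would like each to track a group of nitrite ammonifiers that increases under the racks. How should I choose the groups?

Choose groups by gene clade, because an assay needs related sequences. An nrfA clade can span several phyla, and one taxon can occupy several clades. Plain lineages therefore lump dissimilar targets together and scatter classifier votes, leaving many promising OTUs named only as Bacteria.

1. Recluster with OptiClust at 97%. Greedy clustering can absorb a responding variant into a large, unresponsive OTU.
2. Assign each reference gene copy to a published clade using a protein tree, marking doubtful placements unassigned. Keep environmental clones within clades and pad their missing ranks.
3. Make the essential change by prefixing every rank: `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. Votes can then accumulate for a clade even when its phylum is uncertain.
4. Run mothur's classify.seqs on the OTU representatives, starting with a permissive bootstrap cutoff of 50. More names need not mean correct names, so tune the cutoff on held-out references.
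5. Compare racks with bare mud by clade and deepest supported taxon.

Confirm the responding OTUs on the tree, then design your three assays around well-supported branches containing them.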